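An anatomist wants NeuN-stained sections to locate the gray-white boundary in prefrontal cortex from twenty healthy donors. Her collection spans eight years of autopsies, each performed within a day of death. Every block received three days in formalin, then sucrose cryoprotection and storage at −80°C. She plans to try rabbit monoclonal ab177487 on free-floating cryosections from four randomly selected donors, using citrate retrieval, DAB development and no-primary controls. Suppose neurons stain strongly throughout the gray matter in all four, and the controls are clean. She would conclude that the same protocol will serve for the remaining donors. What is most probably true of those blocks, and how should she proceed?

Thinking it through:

What could make the other sixteen donors differ from the four she tested? With human NeuN, my first thought is fixation, because months or years in formalin can greatly weaken staining, although not every lab finds such a loss. An eight-year collection would be worrying if the tissue had sat in fixative, but every block received the same three days. The age of a block therefore reflects time in the freezer, and fixed, cryoprotected tissue at −80°C should retain its antigens well.

Postmortem degradation is the next candidate. Intervals of under a day may contribute some variation in intensity, but are unlikely to erase staining across the cortex. Disease and severe ischemia can also reduce NeuN, although healthy donors give little reason to expect that. Freezing damage should be limited by the sucrose, and her pilot sections have been through the same handling as the rest.

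Then there is the question of what the pilot establishes. Four successes cannot guarantee sixteen more, but the donors were chosen at random from a uniformly processed collection. Clean no-primary controls argue against endogenous peroxidase, pigment or secondary antibody binding as the source of the signal, and strong staining in cells of neuronal shape fits the intended target.

Her endpoint is forgiving, too. She needs to see where the dense neurons of layer VI give way to sparsely populated white matter, which remains visible even if one donor stains more faintly. Scattered positive cells beneath the cortex are normal interstitial neurons and would not indicate a failure of the method.

The remaining blocks very probably retain ample NeuN for locating the boundary, and her conclusion is reasonable. She should go ahead and stain them with the same protocol.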